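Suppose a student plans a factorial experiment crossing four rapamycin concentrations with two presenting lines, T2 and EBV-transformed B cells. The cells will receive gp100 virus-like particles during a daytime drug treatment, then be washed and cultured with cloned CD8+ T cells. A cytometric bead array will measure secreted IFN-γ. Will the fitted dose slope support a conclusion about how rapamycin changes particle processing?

A hasty reading would call the downward slope impaired processing. Yet these lines, treated with rapamycin and extensively washed, also elicit less IFN-γ with minimal peptide, despite normal early viability, uptake and surface MHC-I. This probably reflects suppression at a shared step.

Consider how the signal arises. As a simple approximation below saturation, let the drug multiply uptake by U, processing by P, and everything shared, including T-cell output, by S. Then:

Particle ratio = treated particle response / vehicle particle response ≈ U × P × S.

Adding doses cannot isolate P, because S can change with dose too. Minimal peptide loads MHC-I directly, giving:

Peptide ratio = treated peptide response / vehicle peptide response ≈ S.

The first ratio divided by the second therefore approximates U × P. Cancelling S is reasonable only when both antigens give similar, subsaturating responses, so titrate them first.

The student should include peptide at every concentration in both lines, measure uptake, and consider processing only where this quotient departs from one beyond what uptake explains.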